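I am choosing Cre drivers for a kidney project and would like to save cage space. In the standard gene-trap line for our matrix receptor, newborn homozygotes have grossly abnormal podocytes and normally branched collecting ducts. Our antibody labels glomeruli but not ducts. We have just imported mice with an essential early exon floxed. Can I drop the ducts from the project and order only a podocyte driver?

Keep the ducts until you have seen them in a confirmed null. If a little message is spliced past the trap cassette, it might support branching while falling far short of what podocytes need. A requirement shared by both would then look podocyte-specific.

Your new mice let you settle this. Mate floxed males with Sox2-Cre females, pick offspring carrying the deletion, and backcross for about five generations, selecting against Cre. Intercross the carriers, expecting a quarter of conceptuses to be null, and collect embryos if they die before birth. Show by immunoblot that the receptor is absent. Then examine ducts and podocytes alongside trap and wild-type kidneys of the same stage and strain. Your trap may turn out to be adequate, but the podocyte damage cannot tell you that.

The blank ducts are weak supporting evidence, as expression could be low or confined to early branching. Check embryonic single-cell data or a tagged allele.

For the later conditional work, use floxed-over-deletion animals, with deletion heterozygotes as the baseline. Drop the ducts if they are normal in the null.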